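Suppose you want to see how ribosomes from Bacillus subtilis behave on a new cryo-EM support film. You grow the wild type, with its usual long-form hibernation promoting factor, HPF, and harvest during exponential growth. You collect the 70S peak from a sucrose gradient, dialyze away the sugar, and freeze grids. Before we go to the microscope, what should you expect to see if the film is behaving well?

Most people say single ribosomes, and would blame any pairs on the film. Yet you may see plenty of real 100S dimers. Long HPF is itself dimeric, so a ribosome carrying it can sediment at 70S and probably catch a vacant partner afterward. Screen the dialyzed sample, then, and look for a repeated 30S–30S contact, which accidental neighbors lack. If your test needs singles only, use an HPF deletion strain. The evidence comes from one species, so check your own material on a second gradient. A new 100S peak means the pairs existed before meeting your film.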